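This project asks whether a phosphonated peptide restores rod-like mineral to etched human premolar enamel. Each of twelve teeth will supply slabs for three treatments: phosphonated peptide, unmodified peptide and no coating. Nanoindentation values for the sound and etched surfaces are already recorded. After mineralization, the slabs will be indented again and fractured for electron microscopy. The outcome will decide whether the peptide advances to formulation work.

Enamel in strongly supersaturated calcium phosphate can acquire disordered mineral whether or not it carries an effective template, probably because spontaneous precipitation outpaces guided growth. Trace fluoride is no guarantee against this. The primary analysis will therefore use slabs kept for six days at 37 °C in artificial saliva of recorded composition, replaced daily. Additional slabs will be examined on day three. Results from concentrated buffer will be secondary and cannot justify rejection.

Beforehand, we will confirm that enamel-free medium stays clear for 24 hours and that both controls gain little mineral.

Hardness recovery will be calculated as (treated − etched)/(sound − etched) and compared between treatments within each tooth. Advancement requires greater recovery than both controls, together with aligned crystals continuous with the underlying enamel. Identifying hydroxyapatite by diffraction will not suffice.

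Disordered deposits across all treatments will prompt a change of medium. A thin ordered layer confined to the candidate will prompt longer incubation. These conditions rest on limited laboratory evidence and may be revised after piloting.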